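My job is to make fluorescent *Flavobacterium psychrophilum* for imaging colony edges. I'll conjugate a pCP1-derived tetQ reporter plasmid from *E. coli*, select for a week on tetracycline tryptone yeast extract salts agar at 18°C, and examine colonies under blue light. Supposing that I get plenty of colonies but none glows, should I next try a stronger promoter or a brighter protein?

Both fixes assume that the construct is inside, on no evidence except survival. Where a selection also passes cells that received nothing, failed delivery masquerades as failed function.

My dark colonies could simply be the parent strain, and I'd be rebuilding a reporter that had never been tested. In this species, tetracycline on this agar can give hundreds of colonies by days 6–7 even with a plasmid-free donor. The cause is unknown, but it means that a crowded plate wouldn't demonstrate transfer.

I'd therefore change the selection first, swapping the tetQ coding sequence for aac(6′)-aph(2″). On 10 µg/mL gentamicin, transconjugants come up in 3–4 days and the plasmid-free mating gives none. I'd run that control at the same density, pick while it stayed blank, then restreak and extract plasmid. Only if confirmed carriers were dark would I touch the reporter.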